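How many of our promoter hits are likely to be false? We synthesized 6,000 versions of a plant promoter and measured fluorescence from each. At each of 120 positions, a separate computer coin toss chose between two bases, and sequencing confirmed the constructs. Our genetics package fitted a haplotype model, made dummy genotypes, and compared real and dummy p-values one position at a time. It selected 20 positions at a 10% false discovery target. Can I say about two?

Yes, 0.10 × 20 gives a reasonable rough count of two. Your dummies are hidden Markov model knockoffs. Combined with marginal p-values, they can let through excess false hits among linked variants, probably because real null variants pick up more signal from causal neighbors than their knockoffs do. Your coin tosses made every position independent, so there is no linkage to reproduce and an inactive position has no advantage over its dummy. Keep the analysis, and report the 20 positions with the target, remembering that it describes a long-run average.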